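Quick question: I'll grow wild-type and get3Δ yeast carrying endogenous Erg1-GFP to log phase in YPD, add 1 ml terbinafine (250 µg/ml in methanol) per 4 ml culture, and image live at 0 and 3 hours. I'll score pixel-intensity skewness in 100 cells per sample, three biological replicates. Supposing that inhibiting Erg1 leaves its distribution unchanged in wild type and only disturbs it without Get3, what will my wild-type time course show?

Your wild type will probably look disturbed at 3 hours, even if your hypothesis is right. Adding 1 ml to 4 ml gives a reasonable 50 µg/ml terbinafine, but also 20% methanol. Could yeast shrug that off? They tolerate a few percent, but three hours at 20% should stall growth, disrupt membranes and may kill cells. Erg1 sits in the ER and lipid droplets, so its pattern and skewness are likely to shift, and comparing with time zero would blame the drug.

I'd make a 5 mg/ml stock, dilute it 1:100, and run matched 1% methanol controls for both strains. Then your hypothesis predicts an essentially unchanged wild-type distribution.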